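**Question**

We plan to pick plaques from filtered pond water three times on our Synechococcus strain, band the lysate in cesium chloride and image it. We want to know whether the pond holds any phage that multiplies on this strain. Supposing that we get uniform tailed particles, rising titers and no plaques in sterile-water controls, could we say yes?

**Best answer**

Your workflow judges particles by density and appearance, which different things can share. That misleads when a conclusion depends on how many kinds are present. Two distinct phages of matching shape can, for unknown reasons, stay together through three pickings and banding, so a host range credited to one may really belong to the pair.

That could happen in your tube too, but you are asking whether the pond holds any such phage. One would make the answer yes, and so would two.

Go ahead as planned. With rising titers and clean controls, you could report that the pond contains phage able to multiply on your strain.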